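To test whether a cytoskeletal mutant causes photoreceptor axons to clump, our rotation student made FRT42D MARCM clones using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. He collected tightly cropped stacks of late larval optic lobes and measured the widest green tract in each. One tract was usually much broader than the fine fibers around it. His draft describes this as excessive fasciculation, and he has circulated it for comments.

The broad tract needs to be identified before it can count as a phenotype. Bolwig's nerve is a normal bundle of larval photoreceptor axons, and Tub-Gal80 should not be relied on to suppress its GFP under GMR-Gal4. It should appear in intact preparations whether or not clones formed. Choosing the widest tract may simply select this nerve every time.

I recommend collecting new stacks that include the entire disc and stalk, since cropping removed the evidence of where each tract begins. He should first mark the nerve, which comes from near the mouth hooks, has no somata in the disc and finishes in the larval optic neuropil. He should then measure only other tracts that lead back to GFP-positive disc somata, keeping clones sparse enough to trace. Wild-type clones need the same treatment, and a sample with an unlabeled retina should contribute no measurements.

The nerve's labeling has been described only qualitatively, so there is no established brightness cutoff for recognizing it. Larvae of his full genotype raised without heat shock will show how it looks in his stocks.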